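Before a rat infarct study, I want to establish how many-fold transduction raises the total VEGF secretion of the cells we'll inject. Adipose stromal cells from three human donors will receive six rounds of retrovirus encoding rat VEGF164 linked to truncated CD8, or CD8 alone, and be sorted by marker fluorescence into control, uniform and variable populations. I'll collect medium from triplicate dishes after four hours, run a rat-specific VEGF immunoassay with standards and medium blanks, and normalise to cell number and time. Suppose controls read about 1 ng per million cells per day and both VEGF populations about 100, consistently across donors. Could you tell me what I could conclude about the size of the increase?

Your assay's antibodies select for rat VEGF, which also means they leave out most of the human VEGF these cells make. The CD8-only cells have no rat VEGF gene, so their reading of 1 must reflect cross-reactivity or residual background. It does not measure their total secretion, and medium blanks cannot supply the missing amount.

That omission matters because adipose stromal cells secrete VEGF naturally, roughly in the range of one to ten or more nanograms per million cells per day, depending on donor and culture conditions. This adds little to a dose of 100, but it is the whole denominator of your ratio. If human secretion were 2 in both groups, the increase would be about 51-fold. At 10 it would be 11-fold, and at 20 only sixfold. Agreement across donors cannot settle this, since the assay misses the same component in each.

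Six rounds of viral medium, any polybrene, and sorting could also alter endogenous secretion through stress. Your CD8-only cells share those steps, so they are the right comparator, although human VEGF should be measured in every population. VEGF carried over in viral supernatant is unlikely to explain a signal of 100 after washing, sorting and a change to fresh medium.

You can conclude that both VEGF populations secrete about 100 ng of rat VEGF per million cells per day. You cannot conclude that total secretion rose 100-fold: the fold increase is undetermined and probably smaller. Run a human-specific VEGF assay on the same supernatants, checking both kits against recombinant rat and human VEGF, since even slight detection of the abundant rat protein could inflate the human reading. Then, for each donor, divide corrected rat plus human secretion in each VEGF population by human secretion in the CD8-only control.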